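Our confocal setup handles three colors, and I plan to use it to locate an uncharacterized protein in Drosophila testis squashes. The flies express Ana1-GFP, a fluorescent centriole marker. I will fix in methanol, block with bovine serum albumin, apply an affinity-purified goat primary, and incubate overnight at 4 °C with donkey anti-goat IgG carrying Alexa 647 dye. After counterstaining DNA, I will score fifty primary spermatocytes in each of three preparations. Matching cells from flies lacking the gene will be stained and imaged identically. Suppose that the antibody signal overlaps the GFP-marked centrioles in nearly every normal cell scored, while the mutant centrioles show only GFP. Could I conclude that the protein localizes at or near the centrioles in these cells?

A signal sitting exactly on a bright GFP marker first makes me wonder about bleed-through. GFP emits mainly near 510 nm and is essentially unexcited by the red laser used for Alexa 647. Moreover, the mutant centrioles still contain GFP and are imaged identically. Any leakage would show up there too, and it does not.

The reagents raise another possibility. Bovine serum albumin can contain traces of bovine IgG, which anti-goat secondaries often recognize, and centrioles can attract antibodies nonspecifically. Both genotypes receive the same block, primary and secondary, however. Background from those sources should appear whether or not the gene is present, so it cannot reasonably explain staining confined to normal cells.

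Could losing the gene change the centrioles themselves, so that an unrelated, cross-reacting protein disappears? The mutant centrioles remain visible through Ana1-GFP, and the cells are matched, so the blank channel is not due to missing organelles or a different cell type. The antibody would have to recognize a second protein whose presence at centrioles happens to depend on the intended target. That requires two coincidences, and nothing here suggests either for this affinity-purified antibody.

Methanol and squashing can remove soluble protein, so a cytoplasmic pool might be underrepresented. That would matter for a claim that the protein is found only at centrioles. Similarly, confocal resolution of roughly 250 nm cannot separate the centriole wall from the material immediately around it. The words at or near ask for neither exclusivity nor that precision. Centrioles also occupy a tiny fraction of these large cells, so overlap in nearly all of 150 cells across three preparations is far beyond what scattered spots would produce.

Yes, with that result I would be confident in concluding that the protein localizes at or near the centrioles in these primary spermatocytes. The staining would be reproducible, coincident with an independent marker and dependent on the gene, and the experiment can proceed as described.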